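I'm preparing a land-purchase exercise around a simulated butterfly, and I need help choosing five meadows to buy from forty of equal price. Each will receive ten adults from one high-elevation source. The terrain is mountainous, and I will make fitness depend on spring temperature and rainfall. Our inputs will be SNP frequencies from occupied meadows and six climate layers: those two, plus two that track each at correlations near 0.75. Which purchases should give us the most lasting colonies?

Your shopping list depends on ranking the meadows well, and that depends on how you estimate the SNP effects. Give each climate layer its own model. When simulated terrain is complex, a combined fit of causal variables and correlated stand-ins makes geometric genomic offset a poorer guide to establishment, so you could buy the wrong land. The effect is known in simulations, though its cause is unresolved and the gain isn't established for actual reserves.

Filter to minor allele frequency above 1%, leaving L SNPs in Y. Scale the layers in X and choose K from a genetic PCA. In R's LEA package, run `lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B` for each layer k, then join the outputs as the columns of B. A meadow's offset is dᵀBᵀBd/L, with d holding its six scaled differences from the source.

This advice suits your small releases. With a hundred founders, simulated populations nearly always take hold regardless of offset. With ten, buy the five meadows that have the smallest offsets.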